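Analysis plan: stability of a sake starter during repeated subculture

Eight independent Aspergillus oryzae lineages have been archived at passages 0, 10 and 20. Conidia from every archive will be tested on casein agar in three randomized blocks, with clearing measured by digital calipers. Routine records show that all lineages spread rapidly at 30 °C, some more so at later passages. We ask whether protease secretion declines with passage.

The endpoint will be halo width after cold development. Mycelium can overrun clearing at 30 °C, so faster spreading could masquerade as declining secretion, while earlier readings may precede sufficient enzyme accumulation. Chilling arrests expansion but allows slow proteolysis to continue.

Plates of identical depth and nitrate-free composition will receive about 1,000 conidia. After 3 days at 30 °C, colonies will be outlined and photographed, then held for 7 days at 4 °C, protected from drying. We will then flood with 0.4 M trichloroacetic acid and record colony diameter C and outer clearing diameter H. Width, (H − C)/2, will be compared across passages within lineages, accounting for block, and reported with both diameters.

Because support for this schedule is limited, a pilot must show stationary margins, clearing beyond a known producer, and opaque uninoculated agar. If free agar is scarce, growth will be shortened for all samples.

Apparent declines and absent halos will be checked by supernatant assay at the relevant pH and temperature. Unchanged widths will not exclude small losses.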